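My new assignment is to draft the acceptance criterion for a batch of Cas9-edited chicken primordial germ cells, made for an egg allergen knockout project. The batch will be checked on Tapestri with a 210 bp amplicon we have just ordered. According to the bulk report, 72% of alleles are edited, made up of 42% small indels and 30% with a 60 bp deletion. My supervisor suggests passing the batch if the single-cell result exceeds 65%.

I think that threshold could reject a perfectly good batch. It relies on the 60 bp deletion being counted, and droplet genotyping with short amplicons can miss many deletions larger than around 40 bp. Having both primer sites left doesn't settle the matter. Mine would produce a 150 bp fragment, and below about 170 bp I can't trust each cell to yield enough reads.

For now my forecast is bulk editing minus long deletions: 72% − 30% = 42%. Should the pipeline omit missed alleles instead of treating them as unedited, I'd get 42/70, or 60%. Both fail the proposed criterion. I'll plan cell numbers around 42% and explain that such a reading is compatible with the bulk report.

I can't treat this as a calibrated correction, because the supporting data are scant and the cause is unsettled. I'll request both measurements from a single harvest and check whether the 60 bp allele is selectively depleted. If it holds its share, 65% becomes defensible. Otherwise, I'll try a longer amplicon and avoid rejecting cells on this assay's editing or zygosity calls alone.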